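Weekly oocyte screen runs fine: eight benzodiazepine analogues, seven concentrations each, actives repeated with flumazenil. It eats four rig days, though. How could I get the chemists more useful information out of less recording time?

I'd stop running full curves on everything. Screen all eight analogues at two concentrations, say 100 nM and 3 µM, on three oocytes each at about GABA EC10. The high concentration gives a rough measure of efficacy, and the ratio between responses hints at potency. Shift both down if the series is very potent.

Then take only the best two or three, plus any that answer a specific chemistry question, to five-point cumulative curves. Finish each oocyte with a reference such as 1 µM diazepam, provided the test compound has washed out, so results compare across weeks.

Drop the separate flumazenil repeats for close analogues that clearly potentiate. Keep that check for new scaffolds, odd curves and leads, adding it directly after the top concentration on the same cell. Together, these changes should bring you to about two days.

Spend some of the saving on a second subtype, since selectivity usually tells chemists more than a tighter EC50. It's also worth running curves of apparent inactives with and without 3 µM flumazenil, especially 4′-halogenated ones, since inhibition elsewhere may cancel potentiation at the benzodiazepine site. Look for a concentration-dependent fall below time-matched GABA plus flumazenil controls. If both curves are flat, test against a submaximal diazepam response, because a silent binder and a nonbinder mean very different things for their next design. If a binding assay is available, let that supply affinity and keep the rig for efficacy.

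Before switching, reanalyse a few past weeks using just two concentrations and check that you would have picked the same compounds.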